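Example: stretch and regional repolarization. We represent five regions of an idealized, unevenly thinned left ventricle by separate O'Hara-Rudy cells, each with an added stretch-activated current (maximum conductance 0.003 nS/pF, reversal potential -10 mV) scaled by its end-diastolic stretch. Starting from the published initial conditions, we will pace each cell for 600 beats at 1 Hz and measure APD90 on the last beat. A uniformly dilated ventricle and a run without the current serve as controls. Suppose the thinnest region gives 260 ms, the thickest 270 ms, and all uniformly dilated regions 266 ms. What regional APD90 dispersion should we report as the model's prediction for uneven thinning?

Let's start with what APD90 responds to, which is the balance of currents during the plateau and repolarization. Our added current is outward above -10 mV and inward below it, so it reshapes the action potential immediately. It can also shift intracellular ion concentrations over hundreds of beats.

Could that slow drift give us the difference, or hide part of it? If stretch did nothing, we would have five identical cells with identical starting values and pacing. They would drift together and show zero dispersion, however unsettled they were. Only stretch-dependent drift can affect the spread, and that is itself an effect of the current. The published initial conditions are close to the 1 Hz steady state, and ten minutes of pacing should cover most of the further adjustment. We would need several milliseconds of remaining differential drift to change the picture, whereas a rough expectation is a millisecond or less.

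So, provided the other three regions lie between these extremes, we report 270 minus 260, or 10 ms of APD90 dispersion, with the thinnest region shortest, against 0 ms for uniform dilation. That is the prediction for uncoupled cells after 600 beats at 1 Hz.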